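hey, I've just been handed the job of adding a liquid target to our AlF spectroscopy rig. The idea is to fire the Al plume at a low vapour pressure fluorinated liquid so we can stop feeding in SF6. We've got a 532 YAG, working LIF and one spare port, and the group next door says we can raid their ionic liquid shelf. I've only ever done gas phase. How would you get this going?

I'd start with a thin film of [EMIM][NTf2] on a stainless plate mounted through the spare port. Degas it overnight under vacuum at about 50 °C first. Skip PF6 and BF4 salts initially, as they can release HF when wet. Leave triflate on the shelf too: despite similar CF3 groups, it gives roughly a tenth as much AlF, probably because of competing chemistry. Test any substitute against NTf2.

Put the plate a few centimetres from the aluminium, ablate with 5 to 10 mJ, and probe about 1 cm from the film. Park on the AlF band head near 227.5 nm using SF6, pump it away, then scan the delay over roughly 0 to 100 µs. Compare with a dry plate, since residual fluoride can also give AlF.

If the signal fades, build a slowly rotating wheel dipping into a reservoir. If your source is cryogenic, the liquid will freeze, so try ablating a pressed Al/AlF3 target instead.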